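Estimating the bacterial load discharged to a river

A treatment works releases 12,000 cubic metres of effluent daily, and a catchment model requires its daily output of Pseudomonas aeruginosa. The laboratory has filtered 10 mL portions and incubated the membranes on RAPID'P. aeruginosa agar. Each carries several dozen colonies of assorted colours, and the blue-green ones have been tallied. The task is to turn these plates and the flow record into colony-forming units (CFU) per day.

The load depends above all on which colonies are counted. In effluent, most P. aeruginosa colonies are brown-tinged, while purely blue or green ones are mostly other organisms. The blue-green tally therefore misses most of the target. Adding brown recovers most of it, but false positives remain, including organisms that grow on a membrane yet fail on the agar itself.

Use membranes bearing 10–80 colonies after 21 ± 3 hours at 41.5 °C. Restreak every blue, green, brown or mixed colony directly on the same agar, up to eight per plate, and incubate identically. About a quarter will fail, whereas nearly all P. aeruginosa regrow. If N colonies regrow with a target colour from V mL of sample, and Q is the flow in cubic metres per day, then:

Daily load in CFU = (N/V) × 1,000,000 × Q.

This remains an estimate, and evidence across treatment works is limited. Check it by identifying every colony from several membranes, using parallel non-selective streaks to recover those that fail.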